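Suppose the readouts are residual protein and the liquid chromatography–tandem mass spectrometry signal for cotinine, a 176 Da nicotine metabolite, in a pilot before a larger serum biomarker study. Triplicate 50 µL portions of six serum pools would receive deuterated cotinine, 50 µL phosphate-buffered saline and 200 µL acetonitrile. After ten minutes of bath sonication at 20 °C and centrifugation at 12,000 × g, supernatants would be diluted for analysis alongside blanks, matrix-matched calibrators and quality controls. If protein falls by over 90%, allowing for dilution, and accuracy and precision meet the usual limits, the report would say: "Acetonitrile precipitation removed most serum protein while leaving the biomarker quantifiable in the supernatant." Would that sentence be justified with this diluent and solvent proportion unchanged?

I have 50 µL of serum, 50 µL of saline and 200 µL of acetonitrile. That is four volumes of solvent relative to serum, but precipitation depends on the whole aqueous portion, so the real ratio is 2:1, or about 67% acetonitrile. I expect that to bring down albumin and immunoglobulins, which make up most of the protein mass. Some small proteins and peptides will remain, but the sentence only claims "most", and removal is being measured. The sixfold dilution alone would look like an 83% fall, and that is already allowed for.

Could the saline split the mixture into two layers and send cotinine unevenly between them? Acetonitrile separates from water with heavy salting or deep cooling. Here the salt is roughly 50 mM overall at 20 °C, so I expect one liquid phase. Sodium and phosphate could suppress ionization, as could serum phospholipids, but the extract is diluted, the calibrators are matrix-matched, and deuterated cotinine should experience nearly the same suppression. Anything severe enough to prevent quantification would show in the quality controls.

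Next I consider loss into the pellet. Cotinine is small, weakly protein-bound and soluble in both water and acetonitrile, so it should stay in solution, and ten minutes of bath sonication at this temperature is mild for so stable a molecule. The internal standard goes in before precipitation and will track modest losses. That correction could conceal incomplete absolute recovery, but the claim is only that cotinine remains quantifiable. Background cotinine from tobacco exposure could affect the calibration matrix, which the blanks and calibrator responses would expose.

Each half of the sentence therefore rests on a direct measurement. If the stated criteria are met, I would use it as written, with the diluent and solvent proportion unchanged.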